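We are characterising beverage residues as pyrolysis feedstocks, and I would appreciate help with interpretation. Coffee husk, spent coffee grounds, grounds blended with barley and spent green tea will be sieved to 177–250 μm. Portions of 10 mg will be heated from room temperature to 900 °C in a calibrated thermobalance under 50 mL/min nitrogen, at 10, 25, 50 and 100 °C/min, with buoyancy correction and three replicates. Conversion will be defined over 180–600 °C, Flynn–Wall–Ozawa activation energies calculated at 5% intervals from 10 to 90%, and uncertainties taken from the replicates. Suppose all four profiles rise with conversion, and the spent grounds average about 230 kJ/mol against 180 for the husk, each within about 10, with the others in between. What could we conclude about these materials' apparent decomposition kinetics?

The gap between grounds and husk is about 50 kJ/mol, against a combined uncertainty of roughly 14, so it is well beyond replicate scatter.

Flynn–Wall–Ozawa uses Doyle's approximation to the temperature integral, so could the method itself create the gap or the rising profiles? That would require E/RT to fall well outside the approximation's useful range of about 20–60. Near 600 K, your values give roughly 36 and 46, where the error in activation energy is around 1%, or a few kJ/mol at most. Kissinger–Akahira–Sunose or Starink analysis would give nearly the same profiles. Friedman values could differ more, because integral methods smooth changes along the conversion axis, but all four profiles rise, so they would tend to move in the same direction. Method choice is unlikely to erase either finding.

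The rise means that no single activation energy describes any of these residues. It is consistent with overlapping reactions, progressing from extractives and hemicellulose through cellulose to the more resistant lignin fractions and developing char.

You could conclude that all four materials show multistep decomposition, with apparent activation energy increasing as conversion proceeds. Spent grounds have the highest average, about 230 kJ/mol, and thus the most temperature-sensitive decomposition rate, while husk has the lowest, about 180. The barley blend and green tea are intermediate, and can be ranked further only where their differences exceed the uncertainties.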